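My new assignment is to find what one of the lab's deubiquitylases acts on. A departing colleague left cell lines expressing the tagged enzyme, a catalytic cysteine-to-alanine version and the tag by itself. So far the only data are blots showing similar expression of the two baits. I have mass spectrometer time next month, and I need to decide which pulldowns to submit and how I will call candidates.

Which bait should carry the search? It is tempting to rely on the mutant and treat wild type as the thing to subtract. Yet equal expression tells me nothing about trapping. That substitution can leave an enzyme gripping free ubiquitin, apparently shutting out a substrate that wild type binds perfectly well. Subtraction would erase it.

I'll make wild type my main bait and submit replicates of all three lines. The mutant stays because the evidence for blockage comes from qualitative work on one enzyme, and wild type may miss fleeting partners.

Before the booking I'll do a pilot ubiquitin blot. Intense 8–17 kDa bands unique to the mutant pulldown would warn me of blockage, whereas a smear high on the gel would fit trapping.

For calling hits, beating the tag control with either bait is enough, at twofold and a 5% false discovery rate. Anything that repeatedly comes down with wild type alone remains a candidate, and leads my list if the pilot suggests blockage. Then I'll confirm binding at endogenous levels and test ubiquitin removal separately.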